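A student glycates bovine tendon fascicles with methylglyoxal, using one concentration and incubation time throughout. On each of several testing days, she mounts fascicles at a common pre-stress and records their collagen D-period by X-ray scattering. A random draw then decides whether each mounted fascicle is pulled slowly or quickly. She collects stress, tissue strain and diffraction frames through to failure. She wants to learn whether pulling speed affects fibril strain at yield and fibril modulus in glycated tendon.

Question 1. Can she compare strains calculated from each fascicle's own starting period?

Answer. Yes. That comparison misleads when groups start from systematically different periods, as may happen when glycated tissue is compared with untreated tissue. A shortened fibril then shows more strain even if it ends at the same period, and absolute periods are needed to interpret the difference. Here, every fascicle received the same glycation, and speed was assigned at random after the starting period, D₀, had been recorded. Speed cannot have moved the reference, and any shortening is common to both groups. Ordinary strain answers her question.

Question 2. How should she obtain yield strain and modulus?

Answer. She converts each frame's period to strain using ε = (D − D₀)/D₀. She identifies tissue yield with a 0.2% strain offset at both speeds and takes ε at that moment. She also checks the shape of the reflection there, because glycated fibrils can divide into loaded and relaxing populations after yield. A divided peak calls for two Gaussians, since a single position would describe neither population.

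Next, assuming that the matrix supports negligible load, she divides tissue stress by a fibril area fraction appropriate to her bovine tendon. She smooths the resulting fibril stress, plots it against ε, and takes the greatest slope as the modulus in MPa.

Question 3. How should she test and describe the effect of speed?

Answer. She models each outcome with speed and testing day as factors, so that variation between batches is accounted for. She reports the fast-minus-slow differences in percentage yield strain and modulus, each with a confidence interval. If the interval for yield strain lies clearly above zero, she can conclude that fibrils in this glycated tendon extend further before tissue yield when pulled quickly. No baseline adjustment is needed.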